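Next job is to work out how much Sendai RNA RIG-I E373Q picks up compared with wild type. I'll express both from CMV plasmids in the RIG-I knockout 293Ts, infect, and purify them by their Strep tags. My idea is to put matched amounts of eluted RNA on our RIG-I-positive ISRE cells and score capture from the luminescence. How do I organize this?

Luminescence can't give me that number. E373Q's RNA will be about threefold more plentiful yet read near background, and multiplying by yield won't rescue a baseline reading.

I need viral RT-qPCR on inputs and eluates, with eluates corrected for recovered protein. A low mutant input would suggest suppressed infection, while equal inputs and a low eluate would show reduced capture. I'll also titrate wild-type RNA into uninfected-cell RNA at constant mass, since activity surviving a yield-matched dilution would exclude dilution alone. I'll take my capture figure from the RT-qPCR.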